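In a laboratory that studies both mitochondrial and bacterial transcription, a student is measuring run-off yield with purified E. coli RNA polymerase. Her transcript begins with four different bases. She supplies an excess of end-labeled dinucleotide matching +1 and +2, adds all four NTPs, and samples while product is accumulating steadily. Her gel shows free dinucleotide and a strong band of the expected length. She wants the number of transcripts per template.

A short primer slips when repeated bases let it pair in neighboring registers.

**1. When does this change the choice of primer?**

At the human mitochondrial light-strand promoter, three identical starting bases let the dinucleotide slip or form dead ends. There, the 5′-phosphorylated +1 to +3 trimer works, whereas +2 to +4 primes poorly.

**2. Does that concern apply here?**

No. Her first four bases all differ, so she should keep her dinucleotide.

**3. How should she calculate yield?**

She multiplies total primer concentration by the run-off fraction of lane counts, then divides by template concentration.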